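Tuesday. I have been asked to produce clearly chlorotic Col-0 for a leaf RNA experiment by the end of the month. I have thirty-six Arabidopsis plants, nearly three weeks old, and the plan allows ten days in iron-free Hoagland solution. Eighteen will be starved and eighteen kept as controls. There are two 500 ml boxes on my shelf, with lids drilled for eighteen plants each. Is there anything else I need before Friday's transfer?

I need more boxes. My instinct says eighteen plants would mop up stray iron faster, but they would also divide the manganese and zinc, with barely 28 ml each. Starved roots switch on iron transporters that admit those metals too, and their buildup seems to deepen the yellowing. Packing the boxes would therefore give me greener leaves. I will find thirty-six pots, give every plant 400 ml, controls included, and keep both metals at normal Hoagland levels. I can't predict how much difference this makes in our chamber, so I'll measure young-leaf chlorophyll before harvesting.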